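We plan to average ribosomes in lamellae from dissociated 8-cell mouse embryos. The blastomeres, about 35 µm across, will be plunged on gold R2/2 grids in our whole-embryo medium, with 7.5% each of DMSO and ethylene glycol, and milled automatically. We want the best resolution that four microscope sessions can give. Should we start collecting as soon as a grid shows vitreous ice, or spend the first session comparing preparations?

Best answer: Your specimen has shrunk, but the recipe protecting it hasn't. When a protective treatment is inherited from a harder case, it tends to pass its test easily. That test detects only a shortage, so any surplus stays in the protocol, along with its side effects.

Your medium was meant for an 80 µm embryo, and a lone blastomere needs much less, probably because it cools faster. Cryoprotectant also reduces the contrast between protein and solvent, on which alignment depends. You could therefore collect four sessions in flawless ice, and blame a mediocre map on too few ribosomes. How much resolution the dose alone costs is unknown.

So compare first, and make concentration the variable. Isolated 6/8-cell blastomeres vitrify reliably in 2.33% each of DMSO and ethylene glycol, about a third of your dose, while 1.75% each leaves vitrification incomplete. Give them 3 minutes in KSOM with 1.75% each, then 3 minutes with 2.33% each. Space them well apart, blot for about 6 seconds, and aim to plunge within ten minutes of starting dissociation. Since your freezer may differ, also make grids on either side of 2.33%, and give the remaining sessions to the lowest concentration that reliably yields vitreous lamellae.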